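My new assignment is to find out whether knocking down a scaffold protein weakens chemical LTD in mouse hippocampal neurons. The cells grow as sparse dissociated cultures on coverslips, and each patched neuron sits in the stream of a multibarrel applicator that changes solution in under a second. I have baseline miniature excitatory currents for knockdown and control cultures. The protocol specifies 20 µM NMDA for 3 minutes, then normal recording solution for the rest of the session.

Before starting, I should ask whether the stimulus really stops when I switch solutions. In acute slices from young adult mice, this same dose can leave some neurons irreversibly depolarized after a simple rinse. The bath takes minutes to exchange, and NMDA probably persists in the tissue while depolarization keeps the magnesium block relieved. There I would follow it immediately with 5 minutes of 100 µM APV, in ACSF containing 1.3 mM magnesium and 1 mM ascorbate.

My neurons, however, lie exposed on glass in a stream that changes in under a second. No surrounding tissue holds the agonist, and removal does not wait on the whole chamber. Ordinary washout is also established practice in cultures. I have no reason to add an antagonist step.

I will run the protocol as written, monitoring holding current and access resistance as always. For each cell, I will express miniature current amplitude and frequency relative to baseline, then compare knockdown and control neurons alongside time-matched cells given a mock solution switch.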